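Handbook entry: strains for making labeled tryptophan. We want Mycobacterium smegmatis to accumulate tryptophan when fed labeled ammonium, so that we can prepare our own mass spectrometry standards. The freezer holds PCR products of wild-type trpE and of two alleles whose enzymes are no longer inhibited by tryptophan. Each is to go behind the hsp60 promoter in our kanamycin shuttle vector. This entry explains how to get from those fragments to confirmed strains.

1. Make electrocompetent M. smegmatis first, because the variant ligations go straight into it. The promoter also works in DH5α, where deregulated trpE may yield no correct clones although the wild type does. Toxicity is the likely cause, and neither LB nor omitting the partner subunit guarantees protection.
2. Ligate directionally, since empty vectors waste days of screening.
3. Desalt into water to prevent arcing, then pulse in a 0.2 cm cuvette at 2.5 kV, 25 µF and 1,000 Ω.
4. Plate the entire recovery on 25 µg/mL kanamycin, because ligations transform poorly. Wait three to five days.
5. Screen by PCR across a vector-insert junction, so that chromosomal trpE cannot score.
6. Digest and sequence amplicons covering the promoter and whole gene. Rescuing plasmids into E. coli would bring the problem back.
7. Confirm activity without tryptophan in the medium, where only the variants should increase fluoro-anthranilate tolerance.

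The evidence is limited and comes from BCG. To check it here, give DH5α a little of each ligation and see whether only the wild type is recovered.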